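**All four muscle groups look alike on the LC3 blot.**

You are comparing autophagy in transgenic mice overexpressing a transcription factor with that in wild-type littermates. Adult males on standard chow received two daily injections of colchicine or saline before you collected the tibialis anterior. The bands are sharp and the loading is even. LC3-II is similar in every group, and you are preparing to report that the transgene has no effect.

**Diagnosis.** Your positive control has failed. Colchicine ordinarily increases LC3-II in fed wild-type muscle, although some laboratories do not observe this and the cause is unsettled. Without that increase, matching genotypes tell you nothing about basal flux, so record it as unresolved.

**Remedy.**

1. Check the response in your colony with fed wild types alone. Use 0.4 mg/kg intraperitoneally at 0 and 24 hours against vehicle, and sample at 48 hours. If LC3-II now clearly rises, repeat the fed comparison.
2. Resist increasing the dose. Even 0.6 mg/kg can be lethal.
3. If the bands stay level, add vehicle and colchicine groups of both genotypes, fasted during treatment to stimulate autophagy. Secure explicit approval, since a 48-hour fast can remove about 20% of body weight. Leave water available, watch the animals closely, and pilot the briefest effective fast.
4. Within each diet, take colchicine minus vehicle for mean normalized LC3-II, and test the genotype-by-colchicine interaction.

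**Interpretation.** Fasted groups answer questions about induced flux and cannot establish a basal difference.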